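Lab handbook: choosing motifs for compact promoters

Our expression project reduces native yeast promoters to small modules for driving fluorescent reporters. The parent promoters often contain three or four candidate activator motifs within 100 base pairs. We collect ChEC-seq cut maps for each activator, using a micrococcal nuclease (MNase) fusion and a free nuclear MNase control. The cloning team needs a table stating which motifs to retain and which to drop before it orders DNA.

The table is only trustworthy if the fusion can cut where the activator binds. Otherwise, we may discard occupied motifs.

1. **Build with the full linker.** Use about 33 residues, including triple FLAG, ahead of mature MNase (83–231). Do not remove epitope or cloning residues to separate crowded motifs. They provide reach, and losing them can silence a fusion without offering any sharper map.
2. **Look at both protein ends.** A folded domain may keep a terminus away from DNA, making a short linker risky. A long disordered tail makes a small trim nearly irrelevant. For a different cut pattern, try the other terminus. Evidence covers few proteins and leaves intermediate lengths untested, so always run a shortened construct beside the standard one.
3. **Prove cutting before making derivatives.** Run genomic DNA on a gel with and without calcium treatment. For an abundant activator, expect a smear by roughly 2.5 minutes, with little from free MNase. Good growth and a clean western blot say nothing about access to DNA.
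4. **Keep digestion brief.** Sample across 10–60 seconds and pick the best contrast between known sites and background, commonly 30–40 seconds for abundant proteins. Digesting for minutes brings in weak motifs that would clutter the table.
5. **Correct the counts.** Multiply each base's fragment-end count by genome size over mapped fragments, then subtract the control treated identically. This allows for sequencing depth and for DNA that untethered nuclease cuts readily.
6. **Learn the single-site pattern.** Average strong, isolated motifs in a common orientation. Cuts may lie on one side, both sides or within a bipartite motif, so the motif nearest a peak need not have caused it.
7. **Fill in the table.** Retain motifs supported by that pattern and by loss of cuts upon individual mutation. Mark calls from a non-cutting fusion as undetermined, and test finished modules with the reporter, since binding does not guarantee activation.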